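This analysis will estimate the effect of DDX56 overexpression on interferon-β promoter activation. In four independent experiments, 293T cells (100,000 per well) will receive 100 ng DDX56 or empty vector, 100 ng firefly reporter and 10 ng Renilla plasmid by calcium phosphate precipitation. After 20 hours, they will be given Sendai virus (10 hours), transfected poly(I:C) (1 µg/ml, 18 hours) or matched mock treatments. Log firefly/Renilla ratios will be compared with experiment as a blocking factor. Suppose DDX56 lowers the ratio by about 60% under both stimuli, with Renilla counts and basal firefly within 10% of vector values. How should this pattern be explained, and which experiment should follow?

The obvious reading is that DDX56 dampens signalling from cytoplasmic RNA sensors to the interferon-β promoter. Sendai virus acts mainly through RIG-I, and transfected poly(I:C) through MDA5 and RIG-I, so similar inhibition suggests a shared step.

Toxicity from overexpression could also weaken the response, but dying or translationally impaired cells would make less Renilla and less basal firefly. Both come from the transfected population, and both remain within 10% of vector values. A loss that small cannot explain a 60% fall, particularly in a ratio that already corrects for cell number.

The next experiment should locate the block by activating the reporter with RIG-I, MDA5, MAVS, TBK1 or constitutively active IRF3-5D, each with or without DDX56. Activators downstream of the block should escape inhibition, whereas suppression of IRF3-5D would place it after IRF3 phosphorylation, for example at nuclear import or promoter binding. The pattern will be read as inhibition of induced interferon-β promoter activity by overexpressed DDX56.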